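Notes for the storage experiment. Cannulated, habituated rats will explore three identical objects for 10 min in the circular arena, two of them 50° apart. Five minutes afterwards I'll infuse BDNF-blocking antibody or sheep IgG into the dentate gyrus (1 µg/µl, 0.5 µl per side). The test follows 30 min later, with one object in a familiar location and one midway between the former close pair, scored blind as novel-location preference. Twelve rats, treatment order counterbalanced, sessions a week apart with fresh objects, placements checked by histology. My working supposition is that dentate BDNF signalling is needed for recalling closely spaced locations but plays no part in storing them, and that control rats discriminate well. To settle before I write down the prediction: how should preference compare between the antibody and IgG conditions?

Your supposition makes it tempting to predict equal preference, because an infusion after exploration is usually treated as a manipulation of storage. That logic requires the treatment to have worn off by the test, and yours comes only 30 minutes after infusion.

An antibody injected into brain tissue clears over hours or longer. To leave recall untouched, it would have to lose nearly all its blocking activity within half an hour, which is very unlikely. Indeed, that is about the interval you might choose to block BDNF deliberately during retrieval. The rats will therefore be recalling the closely spaced locations with dentate BDNF still neutralised. Counterbalancing and histology cannot separate those two stages.

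The infusion could also disturb exploration or interest in novelty generally. However, the IgG condition matches handling, volume and protein load, and a small dentate infusion is unlikely to abolish exploration. Total object exploration and a version with widely spaced objects would check this. Carryover into the session a week later is a much smaller concern.

On your supposition, write down that preference will be lower with antibody than with IgG, approaching chance (50%, or a discrimination index of zero) if the block is effective, while IgG rats favour the midway object. The cause would be failed recall despite intact storage. A storage deficit could look identical, so this result would neither show that BDNF is needed for storage nor refute your idea.

To test storage, keep the infusion at five minutes but test at 24 hours or later, including a condition infused several hours after exploration to check for residual effects at test. Your supposition then predicts no antibody deficit once the block has cleared. A separate infusion shortly before that delayed test should impair preference.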